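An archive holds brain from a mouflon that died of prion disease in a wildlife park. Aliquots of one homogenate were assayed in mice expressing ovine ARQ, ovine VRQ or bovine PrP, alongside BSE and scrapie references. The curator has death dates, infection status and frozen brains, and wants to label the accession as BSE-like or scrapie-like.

The PrPSc on each blot is made from the mouse's own protein, so its size reflects both agent and host. BSE can therefore yield scrapie's usual 21K band, and scrapie can yield 19K. Even lines sharing a PrP sequence can differ, so each needs its own references.

Host dependence also supplies the answer. An agent suited to a host affects more animals, sooner, which suggests a product:

Efficiency = fraction positive × survival score.

Discard negatives lost before day 100, since they had little time to convert. Mean survival of positives under 200, 300, 400, 500 or 600 days scores 1.00, 0.83, 0.67, 0.50 or 0.33 respectively, taking the first that fits. Anything longer scores 0.17.

A shared homogenate makes the lines comparable, although low titre can distort their order. BSE is indicated when VRQ ranks below both others. Corroborate this with individual blots, looking for predominantly diglycosylated 19K in bovine PrP mice. Exclusion requires both readings to favour scrapie, while disagreement or uniformly weak transmission settles nothing.

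The evidence is thin and comes from goats, so verify the ranking in the references and label the mouflon provisionally.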